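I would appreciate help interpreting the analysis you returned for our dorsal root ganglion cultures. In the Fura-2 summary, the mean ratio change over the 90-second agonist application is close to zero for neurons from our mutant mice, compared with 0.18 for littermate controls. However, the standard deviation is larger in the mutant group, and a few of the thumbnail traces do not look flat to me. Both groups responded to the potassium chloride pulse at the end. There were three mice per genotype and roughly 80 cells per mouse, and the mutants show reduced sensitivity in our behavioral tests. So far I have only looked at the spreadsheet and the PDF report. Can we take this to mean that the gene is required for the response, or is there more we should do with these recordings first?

Not yet. A mean near zero with a larger spread could hide a few strong responders, or rises cancelled by falls or baseline drift. The potassium chloride response shows that the neurons are excitable, but the summary cannot establish that the agonist response is absent.

Plot every cell's full trace, grouped by mouse, with the application marked. Rises locked to the agonist suggest surviving responses, slopes beginning beforehand suggest drift, and abrupt steps suggest movement or focus changes. Brief or oscillating responses can also disappear in a 90-second average. If the traces have distinct early, late or washout phases, measure each in its own window, since a mutation can remove one and spare another. For unusual cells, inspect the movies and the background-subtracted 340 and 380 nm signals, which should move in opposite directions for a real calcium change.

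Then, blind to genotype, score potassium-responsive neurons using one threshold, such as a rise exceeding five baseline standard deviations for several frames. Report the percentage responding and their peak amplitude for each mouse, treating n as three per genotype. Compare resting ratios and soma sizes too, in case the mutant cultures lack the relevant subpopulation.

If responders are essentially absent in all three mutants, that supports a requirement under these conditions, and rescue would strengthen it. If some remain, the gene may instead affect response frequency, size or timing, but first check that your allele is a null in these neurons, since residual gene function could also explain them. The behavioral result fits any of these outcomes.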